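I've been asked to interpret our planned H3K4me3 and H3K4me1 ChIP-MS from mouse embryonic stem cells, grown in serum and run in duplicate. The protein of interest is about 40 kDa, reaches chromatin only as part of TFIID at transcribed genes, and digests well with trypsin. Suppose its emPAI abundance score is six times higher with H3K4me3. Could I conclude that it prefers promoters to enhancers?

I'd be naming a location from a mark, which goes wrong when some locations break the marking convention. Here that would require the protein to occupy promoter regions poor in H3K4me3. Polycomb proteins do this: they spread around repressed promoters where both marks are low, so their scores nearly tie and PRC2 can pass for an enhancer binder.

My protein goes where TFIID goes, though, and TFIID is focused at active start sites, beside nucleosomes rich in H3K4me3. Those are the conditions in which the ordinary rule works. I'll average the duplicates, apply the usual requirement of fivefold enrichment over the control pulldown, and report a sixfold ratio as a promoter preference.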